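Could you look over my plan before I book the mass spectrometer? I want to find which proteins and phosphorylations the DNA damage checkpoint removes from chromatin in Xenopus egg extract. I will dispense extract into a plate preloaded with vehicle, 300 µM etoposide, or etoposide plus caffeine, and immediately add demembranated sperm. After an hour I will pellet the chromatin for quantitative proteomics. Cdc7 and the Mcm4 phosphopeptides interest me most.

Don't preload the etoposide. It would trap topoisomerase II on the decondensing sperm, giving stunted nuclei with less Cdc7 regardless of the checkpoint, probably through poor assembly and import. Mass spectrometry will register that loss just as a blot would.

Start the sperm at 23 °C, confirm nuclear formation under a microscope, and dispense the drug at about 30 minutes, before replication begins. Verify checkpoint activation separately.

Findings vary between laboratories, so run a pilot with additions at 0, 15 and 30 minutes, each with and without 5 mM caffeine. Harvest every well 60 minutes after sperm addition, and compare nuclear size, topoisomerase II, Cdc7, PP1 phosphatase and Mcm4 phosphorylation.

Assess rescue for each protein individually. If caffeine restores the Mcm4 phosphopeptides but leaves Cdc7 low, you have two effects. Cdc7 is ordinarily in excess and outpaces checkpoint-recruited PP1, so the phosphate loss probably requires both the Cdc7 shortage and the phosphatase. With later dosing, Mcm4 may look normal despite an active checkpoint. Build your candidate list from those later-dosed wells.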